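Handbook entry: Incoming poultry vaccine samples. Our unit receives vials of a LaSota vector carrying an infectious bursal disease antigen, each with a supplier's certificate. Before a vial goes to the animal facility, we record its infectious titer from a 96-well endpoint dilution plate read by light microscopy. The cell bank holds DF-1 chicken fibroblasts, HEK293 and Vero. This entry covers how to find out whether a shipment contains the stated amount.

A visual endpoint counts only wells where infection can be seen, and cells can support LaSota without looking damaged.

1. Choose adherent Vero in serum-free VP-SFM with glutamine. DF-1 may look untouched despite being chicken cells, and HEK293 may show just isolated rounding. Either could make a good shipment fail.
2. Plate 15,000 cells in 100 µL per well, a day ahead, so they attach.
3. Exchange the medium for 100 µL of tenfold dilutions, eight wells apiece. Include 1 µg/mL TPCK-trypsin, also in mocks, so trypsin damage is recognizable.
4. Hold at 37°C and inspect on days 4 and 7. Count aggregates or broken monolayers that mocks lack.
5. Compute log10(TCID50/mL) = x + S + 0.5 for this layout. Here x is the log10 reciprocal of the last all-positive dilution, and S totals the positive fractions at that dilution and beyond.
6. Compare cells and media on triplicate plates for each new product, because this preference rests on few constructs. Use the vaccine itself, as a GFP relative can flatter an unsuitable line.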